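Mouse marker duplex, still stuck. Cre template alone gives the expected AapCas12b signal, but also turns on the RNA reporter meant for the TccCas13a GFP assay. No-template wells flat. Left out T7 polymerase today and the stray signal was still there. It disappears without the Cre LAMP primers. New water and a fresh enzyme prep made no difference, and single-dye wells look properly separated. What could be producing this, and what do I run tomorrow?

My best bet is that activated AapCas12b is cutting your RNA reporter. It can cut the mixed-base RNA that TccCas13a prefers, though this doesn't happen in every setup, so confirm it in yours. Less likely, the Cre amplicon is activating TccCas13a directly. Dependence on Cre primers but not T7 fits either.

Tomorrow, run these in duplicate with both reporters and no T7, alongside a no-template control:

1. Run the full Cre reaction as your reference.
2. Omit Cas13a and its guide. Persistent signal clears Cas13a.
3. Omit Cas12b and its guide. Loss of signal implicates Cas12b, while persistence here but not in condition 2 implicates Cas13a.
4. Test only Cas12b, its guide and a synthetic Cre target in reaction buffer. RNA reporter signal confirms direct cleavage.

If it's Cas12b, switch to an all-RNA poly(U) reporter, which AapCas12b tends to spare, and detect GFP with HheCas13a, which prefers poly(U). HheCas13a can give little signal in one pot, so screen primers and guides before committing. Start at 56 °C with 1 µM poly(U) and 4 µM poly(T) DNA reporter, and check that abundant Cre alone leaves the GFP channel at baseline. As a stopgap, try Cas12b at a half and a quarter of its current concentration, and read earlier. Swapping to BrCas12b won't help, as it also cuts RNA.

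If it's Cas13a, check its guide against the Cre amplicon and primers, and move the spacer. If signal survives both omissions, look for reporter pairing with the amplicon.

Should crosstalk still overlap weak GFP positives, split the assays into two wells, which will give you dependable genotypes meanwhile.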